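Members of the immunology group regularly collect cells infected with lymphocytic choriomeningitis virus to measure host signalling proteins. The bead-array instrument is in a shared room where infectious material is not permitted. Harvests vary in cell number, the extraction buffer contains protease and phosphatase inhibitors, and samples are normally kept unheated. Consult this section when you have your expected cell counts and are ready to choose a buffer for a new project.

The essential requirement is to demonstrate inactivation on infected cells. A reagent's harshness and its effect on free virus are unreliable substitutes. Hantaviruses illustrate the danger, since unheated 1% SDS is effective against free particles yet leaves cell layers infectious after half an hour, while the gentler 0.5% NP-40 can leave no detectable virus. That knowledge has a narrow base and does not establish what works for arenaviruses.

1. Choose a candidate that suits the assay, such as 0.5% NP-40 for 30 minutes. Record the exact product, because similar detergents, including Triton, are not interchangeable.
2. Include heating if the analytes allow it, because it adds another means of inactivation. Validate the heated lysate separately.
3. Treat replicate infected cultures with the full buffer, inhibitors included. Combine the largest harvest with the smallest volume, because the test must cover your most demanding sample.
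4. Dilute and concentrate through a 100-kDa ultrafilter, then repeat, because carried-over reagent can kill the detector cells.
5. Take saline-treated infected cells through the same handling. They must yield virus, or a negative could simply reflect losses.
6. Add a small amount of virus to processed uninfected lysate. This must also grow, because filters can retain micelles that would hide survivors.
7. Incubate the retained material with fresh susceptible cells for at least 7–9 days, preferably with further passages, so that rare survivors can multiply.
8. Test supernatants by immunostained plaque assay with a virus-specific antibody, because infected cultures may look normal.
9. Fail the treatment on any positive replicate. Do not calculate a percentage killed, because outgrowth titres reflect multiplication.
10. Report any negative, directly titrated cell-free sample as a log reduction of at least log10(control titre / detection limit), because the assay cannot see beyond that range.
11. Secure biosafety approval before moving lysates. Repeat the validation when the virus, cells or buffer change, because a pass covers only the conditions tested.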